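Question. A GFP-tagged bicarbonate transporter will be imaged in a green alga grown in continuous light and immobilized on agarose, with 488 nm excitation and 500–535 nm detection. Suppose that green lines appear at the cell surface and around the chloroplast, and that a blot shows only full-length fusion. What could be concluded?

Model answer. The signal comes from pigmented material. Whatever else emits or absorbs at the detected wavelengths gets counted as reporter, and can form convincing patterns. In mouse brain imaging, running can brighten fluorescence independently of neural calcium, possibly because vessels narrow and less blood absorbs the light.

Here the chloroplast might supply the second line, falsely suggesting dual targeting. The blot cannot say what emits it.

In leaf cells, chloroplast autofluorescence can make a green rim even though chlorophyll peaks in the red, so suspect the same in this alga. Report only clear surface labelling away from the chloroplast. Then compare the rim's fluorescence lifetime with that of surface GFP, typically 2–3 ns, and of the chloroplast interior. An envelope assignment must wait until lifetime or spectral unmixing identifies GFP in the rim.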